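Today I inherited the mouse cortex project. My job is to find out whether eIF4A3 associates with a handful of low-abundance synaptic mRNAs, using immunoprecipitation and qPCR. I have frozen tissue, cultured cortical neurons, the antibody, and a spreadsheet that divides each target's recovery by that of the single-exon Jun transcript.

That spreadsheet assumes Jun is unbound. Yet eIF4A3 crosslinks weakly to intronless RNAs in human cells, and similar binding here could erase my faint targets. I'll split each lysate into input, eIF4A3 IP, and matched IgG IP, then divide specific percent input by IgG percent input for the same amplicon. Jun becomes another test transcript.

Labs disagree about individual intronless RNAs, and mouse cortex may behave differently. I'll trust Jun as a negative only if it stays near IgG and holds steady when I deplete eIF4A3 in the neurons.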